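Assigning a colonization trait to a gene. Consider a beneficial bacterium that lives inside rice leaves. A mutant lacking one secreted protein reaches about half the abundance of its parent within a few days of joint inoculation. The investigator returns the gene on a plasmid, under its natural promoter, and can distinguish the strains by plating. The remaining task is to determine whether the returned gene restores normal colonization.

The earliest time that reveals a defect may be too early to reveal its correction. Plasmid rescue can remain absent or incomplete until well after the population stops expanding. This behavior is documented only narrowly, for bacterial effectors in bean, so a rice endophyte requires its own time course.

Use the parent's growth curve to schedule samples during multiplication, on reaching the plateau and deep into the plateau. Specify the final sample as decisive in advance. On every date, sample separate 1:1 competitions of mutant against parent and complemented mutant against parent, at least in triplicate in three experiments. Verify plasmid retention and include an empty vector.

The competitive index equals the output strain ratio divided by the input ratio, with the parent as denominator in both. Analyze it logarithmically and give confidence intervals. Rescue means a significant rise above the mutant's index. It is partial below 1 and apparently complete when indistinguishable from 1. The comparison holds only while the mutant remains impaired, so a fading defect must be tested before it disappears.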